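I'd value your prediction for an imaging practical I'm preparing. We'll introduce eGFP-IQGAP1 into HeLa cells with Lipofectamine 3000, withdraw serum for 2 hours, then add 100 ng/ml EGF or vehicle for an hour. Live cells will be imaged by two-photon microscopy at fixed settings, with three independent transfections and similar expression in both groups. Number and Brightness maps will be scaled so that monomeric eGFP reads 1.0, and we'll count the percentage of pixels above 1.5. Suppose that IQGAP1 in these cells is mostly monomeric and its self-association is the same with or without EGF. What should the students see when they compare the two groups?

I start from what Number and Brightness measures: each pixel's variance relative to its mean, which reports how many fluorophores move together. If self-association is unchanged, true molecular brightness is unchanged too.

Could EGF raise the apparent value anyway? I see no plausible route for it to cluster the tag, since eGFP dimerises only weakly and expression is similar in both groups. Movement deserves more thought, because EGF induces ruffling, IQGAP1 gathers at ruffles, and moving edges add variance. To shift the whole-cell percentage substantially, though, that motion would have to affect a sizeable share of the pixels. Ruffling is strongest in the first minutes and has usually eased by an hour, so I'd expect mainly a thin bright rim on some cells, which routine detrending and edge masking should limit.

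I also wouldn't expect zero pixels above 1.5. Single-pixel estimates are noisy, so even pure monomer has an upper tail, but matched expression and acquisition should make that tail similar in both groups.

So I predict that the students will see similar maps, centred near 1.0, with a comparable minority of pixels above 1.5 and no consistent EGF effect across the three transfections.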